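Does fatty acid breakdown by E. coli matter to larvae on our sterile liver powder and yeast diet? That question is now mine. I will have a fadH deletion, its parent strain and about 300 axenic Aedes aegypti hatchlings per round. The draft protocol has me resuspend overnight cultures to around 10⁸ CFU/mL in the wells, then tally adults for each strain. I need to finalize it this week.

A large inoculum can make a β-oxidation mutant look as good as its parent. On fish food, MG1655 ΔfadH gives normal adult numbers at the draft's dose, but from a small inoculum roughly a third to a half of larvae fail to reach adulthood. Whether that carries over to our diet is open, so I must compare doses myself. A tie at 10⁸ alone could not show that the pathway is unneeded.

First I'll find a low dose at which the parent dependably produces adults, beginning at 10³ CFU/mL and moving up if necessary. Plating will tell me what I actually delivered. Then I'll divide the hatchlings among both strains at both doses, plus a bacteria-free group, and track emergence, its timing, arrest and death.

Missing adults could simply reflect missing bacteria, so I'll plate water throughout, and larvae up to and including the fourth instar. A low-dose deficit with normal counts sends me to complementation. With reduced counts, I'll try an intermediate dose and settle growth or colonization first. I'm rewriting the protocol with these five groups.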